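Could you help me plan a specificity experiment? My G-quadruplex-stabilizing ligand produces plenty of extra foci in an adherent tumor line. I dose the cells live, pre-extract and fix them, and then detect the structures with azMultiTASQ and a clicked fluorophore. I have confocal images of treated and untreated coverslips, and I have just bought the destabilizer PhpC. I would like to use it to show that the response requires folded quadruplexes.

Most people would add PhpC to the ligand and look for fewer foci than with the ligand alone. That can fail even when PhpC works. In your preparation, PhpC itself may lift nuclear counts modestly and cytoplasmic counts four- or fivefold, for unknown reasons. The combination could then look unchanged although the ligand contributes much less. Judge each ligand response from its own starting level, as follows.

1. Include vehicle (V), ligand alone (L), PhpC alone (P) and both compounds (PL) in every independent repeat.
2. Find the lowest subtoxic ligand dose that gives a dependable increase, since weakly binding PhpC is easily overwhelmed. For pyridostatin, you would begin at 2 µM.
3. Pretreat with 20 µM PhpC for one hour, then add ligand for another four.
4. After pre-extraction and fixation, stain with 20 µM azMultiTASQ for one hour and perform the click reaction.
5. Score nuclear and cytoplasmic foci separately, leaving out nucleoli. Use the same thresholds throughout a repeat, and trace dim cells by hand.
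6. From each repeat's mean counts, obtain L/V, PL/P and R = (PL/P)/(L/V). Suppression requires a clear ligand response and R below one. Test log R across repeats, because a nonsignificant gap between PL and P could simply be noise.
7. State P/V alongside the result. Confirm that the absolute gain PL − P is smaller than L − V and that merging foci have not capped the counts, as either a high baseline or saturation can mimic suppression.
8. Seek confirmation with the same four treatments and γH2AX staining, whose baseline is not expected to move with PhpC. This may take more ligand, around 10 µM in the case of pyridostatin.

Support for this approach is still limited and noisy. Your own PhpC-only coverslips will show whether the baseline rises in your line.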